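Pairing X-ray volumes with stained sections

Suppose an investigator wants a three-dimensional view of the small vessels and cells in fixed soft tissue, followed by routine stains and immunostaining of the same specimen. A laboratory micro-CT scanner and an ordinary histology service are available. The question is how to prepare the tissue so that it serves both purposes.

Begin with paraffin, which can show fine lung structure and nuclei in kidney and cerebellum without stain. Laboratories get differing results, so compare your own pilot with a stained section, using narrow cores, long scans, drift correction and phase retrieval.

Liver is harder, and unoptimized wax scans show only its coarse architecture. Freeze-drying makes sinusoids and some nuclei visible while allowing good histology and immunostaining.

Where contrast falls short, acidify fixed 3 mm pieces for 24 hours in 9.5 mL of 4% formaldehyde with 0.5 mL of glacial acetic acid. Wash and pass through 50, 60, 70, 80, 90, 96 and 100% ethanol, allowing 30 minutes per bath. Snap-freeze in liquid nitrogen, lyophilize for 24 hours and scan dry, with pixels near 3.3 µm for architecture or 0.7 µm for cells. Then rehydrate and embed.

Is success guaranteed? No. The gain is judged visually in human liver, and whether optimized paraffin equals it is unknown. Keep wax if it suffices. Otherwise, dry a spare piece, and switch if detail improves, your stains work and you can tolerate losing perhaps 70% of the volume.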